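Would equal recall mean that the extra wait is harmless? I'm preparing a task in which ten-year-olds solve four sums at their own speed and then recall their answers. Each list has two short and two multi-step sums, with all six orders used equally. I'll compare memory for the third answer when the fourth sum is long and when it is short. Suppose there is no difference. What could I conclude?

Equal scores can come about when the answers that wait longer are also easier to remember. At this age, answers to multi-step sums are recalled worse than answers to short sums, even with positions counterbalanced.

Write out your six orders. When the fourth sum is long, the third is long in one order out of three. When the fourth is short, the third is long in two out of three. Your longer wait thus gets twice the share of easy answers, which could conceal forgetting despite the fixed position.

Split the third answers by the length of their own sum. Within each group, subtract recall after a long fourth sum from recall after a short one, and then average the two differences. An effect that appears here but shrinks on pooling suggests masking.

Also compare long-sum and short-sum answers in fourth place. Later sums cannot explain a deficit there, although the preceding sums differ too. Report that cost separately, and base your conclusion about waiting on the matched differences.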